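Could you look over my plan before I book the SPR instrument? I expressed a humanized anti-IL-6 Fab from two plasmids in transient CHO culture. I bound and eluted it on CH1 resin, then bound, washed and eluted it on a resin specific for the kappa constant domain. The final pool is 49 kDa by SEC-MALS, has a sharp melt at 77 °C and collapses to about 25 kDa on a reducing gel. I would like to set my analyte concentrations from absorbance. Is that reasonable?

Yes, absorbance is a reasonable basis for this pool. With co-expressed Fab, I first ask whether the heavy-chain fragment, Fd, could have been secreted as a dimer with itself. Certain humanized sequences do this even with light chain available. After CH1 capture alone, that dimer would pass your size, gel and melting checks while inflating the apparent Fab concentration.

Your second column deals with that possibility. An Fd dimer has no kappa domain with which to bind it, and any light-chain dimer would already have flowed through the first column. Protein retained by both carries both chains, so you can proceed normally.

1. Spin the sample and read its A280 against matching buffer.
2. Divide by the path length and the molar extinction coefficient calculated for one Fd plus one light chain.
3. Prepare dilutions in running buffer from about one tenth to ten times the expected dissociation constant.
4. Inject them over a low density of IL-6, and subtract the reference surface and buffer blanks.
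5. Fit a 1:1 model and inspect the residuals.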